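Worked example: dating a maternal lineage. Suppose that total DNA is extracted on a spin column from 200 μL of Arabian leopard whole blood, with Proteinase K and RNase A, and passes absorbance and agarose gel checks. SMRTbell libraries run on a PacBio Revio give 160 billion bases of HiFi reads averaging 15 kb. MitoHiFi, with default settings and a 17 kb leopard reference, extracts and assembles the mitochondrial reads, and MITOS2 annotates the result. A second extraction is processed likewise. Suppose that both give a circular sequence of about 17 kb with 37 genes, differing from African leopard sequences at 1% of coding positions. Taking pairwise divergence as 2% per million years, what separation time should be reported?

The date depends on the 1% being true mitochondrial divergence. Cats carry large nuclear copies of mitochondrial DNA, so could these have entered the assembly? They would have to rival the genuine reads in number and be hard to tell apart from them. Here, 160 billion bases cover a nuclear genome of about 2.4 billion bases roughly 65-fold, while each white cell holds of the order of a hundred mitochondrial genomes, so genuine reads should dominate. Accurate 15 kb reads from an insertion also usually carry nuclear flanks or distinctive differences, which separate them during filtering and assembly. A circle of the expected length with all 37 genes, recovered twice, can be taken as the mitochondrial genome.

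The rate is pairwise, so it already includes changes along both lineages and needs no further halving. The time is 1% divided by 2% per million years, or 0.5 million years.

Report that the Arabian and sampled African maternal lineages separated roughly 500,000 years ago, at the assumed rate.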